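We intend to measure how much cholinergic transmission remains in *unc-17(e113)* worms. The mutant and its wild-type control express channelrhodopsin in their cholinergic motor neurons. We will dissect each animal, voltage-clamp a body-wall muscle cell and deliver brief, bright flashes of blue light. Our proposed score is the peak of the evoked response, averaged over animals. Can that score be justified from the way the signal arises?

The muscle is voltage-clamped, so the peak in question is a synaptic current. Its meaning follows in three steps.

1. A flash releases vesicles, whose acetylcholine opens receptor channels on the muscle.
2. Those channels pass a current I = g(V − E), where g is their total conductance, V is the holding potential and E is the reversal potential.
3. With V and E fixed, I is proportional to g. The mutant-to-control ratio of peak currents therefore gives the ratio of evoked synaptic conductances.

Pooled calcium imaging adds muscle excitation, calcium handling and an indicator to this chain. In that assay, under sustained light, *unc-17(e113)* reaches a normal peak and then declines early, so one needs a 120-second recording and peak-normalised traces to see the defect.

Whatever preserves that calcium peak, the problem does not arise in the planned preparation, where the mutant's evoked currents nearly vanish. Hold both genotypes at the same potential, give identical flashes, measure each current from baseline to peak, and compare the amplitudes.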